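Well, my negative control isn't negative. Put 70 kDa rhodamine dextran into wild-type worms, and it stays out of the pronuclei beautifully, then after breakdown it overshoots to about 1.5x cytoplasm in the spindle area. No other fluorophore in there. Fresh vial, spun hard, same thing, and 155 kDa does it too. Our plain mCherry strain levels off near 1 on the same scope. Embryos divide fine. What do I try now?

Try labeled polyethylene glycol (PEG) next, because the overshoot is probably real behavior of the dextran. In C. elegans embryos, dextran accumulates in the spindle region after breakdown, while PEG and free fluorescent proteins do not. The reason is unknown, but it happens across dextran sizes, so another size is unlikely to help. You've already dealt with aggregates, bleed-through and sick embryos, and clean pronuclear exclusion argues against free dye. Exclusion of yolk and other organelles should raise mCherry too.

Inject nonreactive rhodamine PEG at roughly 0.5 to 1 mg/ml and wait at least three hours. PEG is bulky for its mass, so 20 to 40 kDa is a first guess for matching a 70 kDa protein. Check that it stays out of intact pronuclei, then compare it with your dextran at a fixed stage, such as just before anaphase. If it settles near 1, you have your control.

If PEG overshoots too, suspect weak affinity of the rhodamine and try a more hydrophilic dye. Less likely, mCherry may be reading low. Background, or fluorescence trapped in organelles, can flatten its ratio. Check by subtracting the signal from unlabeled embryos and measuring between any puncta, or by injecting purified mCherry or GFP.

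For the real experiment, I'd use the validated PEG or an inert protein of similar size with the same label and delivery as your test protein, such as an MBP fusion or nonimmune IgG, checked the same way. Don't divide by the dextran, which would make a real 1.5x enrichment disappear. Equally, exceeding PEG doesn't prove specific recruitment, since even dextran does that. Keep the 70 kDa dextran, though, since its entry is an excellent clock for envelope breakdown.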